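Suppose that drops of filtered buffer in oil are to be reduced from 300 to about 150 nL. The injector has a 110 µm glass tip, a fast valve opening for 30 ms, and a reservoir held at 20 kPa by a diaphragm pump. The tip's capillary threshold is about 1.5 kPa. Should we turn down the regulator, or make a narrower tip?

Debris might count against a narrow tip, but this buffer is filtered.

The plan resembles cases in which a weakened drive must climb past a threshold during a brief pulse. When a pump motor is itself pulsed, lower pressure roughly doubles the smallest repeatable drop, probably because pressure builds slowly and liquid breaks out erratically. That explanation needs a source that starts from rest. Here the reservoir is charged before the valve opens, so spin-up takes no part in the shot.

Turn down the regulator, which is quicker and reversible. Try about 11 kPa, still far above the threshold, and keep the same tip and timing. Photograph the drops and adjust towards a diameter of 660 µm, which corresponds to 150 nL.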